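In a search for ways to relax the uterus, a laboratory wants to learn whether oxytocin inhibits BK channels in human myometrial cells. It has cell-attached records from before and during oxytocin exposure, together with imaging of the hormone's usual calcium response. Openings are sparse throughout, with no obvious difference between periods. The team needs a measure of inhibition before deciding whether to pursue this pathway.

A patch reports NPo = Σ(j × t_j)/T, where j channels are open for time t_j within a record of length T. Model this as G(Ca) × s, where G increases with calcium and s is the fraction of activity surviving inhibition.

The ratio across oxytocin addition is therefore s × G(Ca after)/G(Ca before). If calcium doubles G while signaling halves activity, the ratio is one, and inhibition disappears from view.

Isolating s requires equal calcium in both periods. Removing calcium would drive G toward zero and might also switch off the signaling responsible for s. Calcium should therefore be held constant at a high level.

Accordingly, apply 1 µM ionomycin in a bath containing 1.8 mM CaCl2, record until successive segments agree, and introduce oxytocin without withdrawing ionomycin. G now cancels, giving inhibition as 1 − s = 1 − NPo(oxytocin plus ionomycin)/NPo(ionomycin).

This rests on limited evidence from another tissue, so test its assumptions. Imaging should show no further calcium increase, unitary amplitude should hold steady, and vehicle-treated cells should retain their activity. The estimate applies only under imposed high calcium.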